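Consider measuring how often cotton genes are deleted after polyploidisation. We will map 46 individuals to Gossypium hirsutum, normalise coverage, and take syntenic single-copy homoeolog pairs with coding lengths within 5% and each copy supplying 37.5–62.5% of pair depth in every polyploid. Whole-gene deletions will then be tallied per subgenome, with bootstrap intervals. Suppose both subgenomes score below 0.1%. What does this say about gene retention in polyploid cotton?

I'll start with what a deletion does to the depth ratio. An intact pair has two A copies and two D copies, so each homoeolog supplies 50%. A homozygous deletion takes one share to about zero, and a heterozygous deletion takes it to one in three, or 33%. Both fall outside 37.5–62.5%. Because the window must hold in every polyploid, a single carrier removes that pair from the whole analysis.

Could noise let deletions through? At a rough 30-fold depth, a 1.2 kb gene yields about 240 reads per intact homoeolog, so a heterozygous carrier's share has a sampling error near 2.5 percentage points. Perhaps one in twenty would slip in, and cotton's inbreeding makes heterozygotes scarce anyway. A homozygous loss would need massive mismapping to pass, and would then look like a retained gene. Whether the true loss rate were 0.1% or 10%, I would expect a tally near zero.

I also wonder whether conserved, syntenic, similar-length pairs are unrepresentative. They probably favour constrained genes, and requiring both copies in G. hirsutum excludes everything already lost or badly truncated there. But the depth filter is the bigger problem, because it prevents me from estimating loss even among these conserved genes. Bootstrapping would only put a tight interval around the filtered result.

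So scores below 0.1% say essentially nothing about retention, or about whether the subgenomes lose genes equally. They show that the filter worked. I would instead define ancestral genes by their presence in the A and D diploids and an outgroup, without conditioning on polyploid depth or annotation. I would then call losses against genome-wide depth and confirm them with breakpoints or assemblies, checking whether the partner's depth doubles, which indicates homoeologous exchange. Finally, I would count each loss once on the phylogeny.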